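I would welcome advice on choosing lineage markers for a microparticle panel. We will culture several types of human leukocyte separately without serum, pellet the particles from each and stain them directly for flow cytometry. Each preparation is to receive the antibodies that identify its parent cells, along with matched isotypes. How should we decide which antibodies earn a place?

Extend the design so that every antibody also meets particles it ought to leave unstained. Pelleted leukocyte microparticles often exceed isotype with antibodies to other lineages, and the expected markers reach only about double isotype at best. Your present layout cannot tell those two outcomes apart.

Draw a grid with antibodies as rows and particle sources as columns. Each row needs the intended source and at least two cell types that lack the antigen. Your other cultures can serve wherever their cells are negative. Do not settle for one, because false staining can appear on one source and spare the next.

Prepare all the particles alike, use equal amounts and hold the antibody concentration constant along each row. Include isotypes, antibody without particles and a dependable positive, such as CD41 on platelet particles.

The unwanted signal most likely reflects antibody adhering to particles without recognising its target, though debris or clumped antibody could also be responsible. Admit an antibody to the panel only when its intended source repeatedly beats every negative in its row, and record the rest as showing no specific staining.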